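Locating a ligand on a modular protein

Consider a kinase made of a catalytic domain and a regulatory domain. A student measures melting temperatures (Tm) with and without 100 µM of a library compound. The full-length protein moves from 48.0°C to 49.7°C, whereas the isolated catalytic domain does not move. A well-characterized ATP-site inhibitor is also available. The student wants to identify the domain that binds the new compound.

It is tempting to choose the regulatory domain. However, exposed hydrophobic surfaces bind many molecules weakly, so a detergent can also give a 1–2°C shift that vanishes on truncation. Such binding can be both reproducible and dose dependent. The detergent comparison and the saturation test below therefore matter most.

1. Prepare every construct at about 7.5 µM in identical buffer and DMSO. Run replicates with vehicle, compound, the known inhibitor and 100 µM CHAPS, which is well below its critical micelle concentration.

2. Run the compound with saturating inhibitor too. A further shift suggests an interaction outside the ATP pocket, though not necessarily a specific one.

3. Calculate ΔTm = Tm(with additive) − Tm(matched reference), with its uncertainty. If compound and CHAPS behave alike across constructs, melting cannot establish a site.

4. Test saturation by surface plasmon resonance, with the inhibitor as a positive control. Dilute the compound twofold from about 200 µM, if soluble, and fit the response at concentration C to R = Rmax × C/(Kd + C). For one site, Rmax should not exceed the immobilized protein response times the compound-to-protein molecular weight ratio. An excessive Rmax without a plateau indicates nonspecific or very weak binding.

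5. Check stoichiometry by isothermal titration calorimetry, subtracting dilution heats. Featureless heats leave weak binding possible, since a sigmoidal curve requires protein well above Kd.

6. Assign a domain only when saturation, stoichiometry and the construct comparison agree. For a detergent-like shift without saturation, report a domain-dependent interaction with no evidence of a specific site over the tested range.

Evidence for the detergent comparison is narrow, and laboratories' findings differ. Detergents can lower Tm as well as raise it, so measure the direction and size of your own background instead of borrowing a cutoff. Specific ligands can give small shifts too, and resemblance to CHAPS neither proves a shared mechanism nor rules out inhibition.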